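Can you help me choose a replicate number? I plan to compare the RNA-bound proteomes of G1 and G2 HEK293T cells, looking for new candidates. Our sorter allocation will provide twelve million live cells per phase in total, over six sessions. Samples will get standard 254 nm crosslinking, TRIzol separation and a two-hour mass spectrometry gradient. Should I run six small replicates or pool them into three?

Either design divides a fixed supply, so first ask how much of each portion reaches the detector. When an early capture reaction succeeds for few molecules, measurements hover near the detection limit. Replication then mostly multiplies missing values, while pooling sacrifices statistical power.

Your capture reaction is irradiation, which probably leaves most RNA-bound protein unattached and free to be extracted away. Under either scheme, real differences between G1 and G2 could go untested and be taken for no change.

Improve recovery before settling the number. Mild formaldehyde gives much more protein than UV in these cells, with RNase dependence intact and histone H3 and actin still excluded. Treat sorted cells with 0.1% in PBS for 10 minutes at room temperature, then quench with 125 mM glycine for 5 minutes. Measure the gain on unsorted cells, at two and four million per sample, and keep six replicates if the smaller input gives consistent coverage. Since indirect partners can also be captured, schedule UV for later, to test direct binding by your main hits.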